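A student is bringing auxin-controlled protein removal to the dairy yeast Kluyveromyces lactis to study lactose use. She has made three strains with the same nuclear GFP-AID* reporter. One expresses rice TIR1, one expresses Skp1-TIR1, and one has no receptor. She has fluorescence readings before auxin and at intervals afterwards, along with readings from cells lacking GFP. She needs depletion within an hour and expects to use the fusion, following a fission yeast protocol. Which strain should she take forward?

Such readings arise from two processes: the receptor may destroy some reporter without auxin, and it destroys reporter faster once auxin arrives.

Question 1. Can she assume that the fusion is faster?

No. Tethering Skp1 seems likely to aid ligase assembly and helps in fission yeast, yet it can slow depletion in S. cerevisiae. There, at moderate expression, plain TIR1 clears nuclear reporter in roughly 20 minutes but sacrifices about a third of the baseline. The fusion preserves the baseline but needs about two hours.

Question 2. How does she separate the two processes?

She subtracts the background from cells lacking GFP and calculates leak = 1 − F(receptor)/F(no receptor) before auxin. She then plots F(t)/F(0) for each treated strain, including the receptor-free control. That ratio alone would hide any earlier loss.

Question 3. Which receptor should she keep?

She should keep the least leaky one that clears the reporter within her hour. The S. cerevisiae ranking has thin support and no known mechanism, so her own curves must decide for K. lactis.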